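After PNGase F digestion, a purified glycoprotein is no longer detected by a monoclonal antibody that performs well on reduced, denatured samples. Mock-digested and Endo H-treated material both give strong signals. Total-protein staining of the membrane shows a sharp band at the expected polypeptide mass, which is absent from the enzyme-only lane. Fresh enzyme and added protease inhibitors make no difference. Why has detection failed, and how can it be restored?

Most likely, the epitope includes an N-glycosylation site. PNGase F removes the whole glycan and converts the attached asparagine to aspartate, whereas Endo H leaves the asparagine and one GlcNAc. The antibody probably needs that sugar or cannot tolerate the new charge. Even a glycan-independent antibody can lose binding, so look for N-X-S/T sites within or beside the whole epitope, whether or not the asparagine is a mapped critical contact. The sharp stained band argues against degradation or failed transfer.

Check whether Endo H actually shifted the band. A full shift suggests that the outer sugars are dispensable. With little or no shift, the antibody could need more of a resistant glycan.

The PNGase F change is effectively irreversible, so alter the antibody or digest:

- The most reliable fix is an antibody against a distant peptide epitope or tag, or a polyclonal raised against unglycosylated protein.
- To keep this monoclonal, use Endo H if it gives a full shift.
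- For resistant complex glycans, try Endo F2 or F3, which also leave the innermost GlcNAc, although neither cleaves every structure.

To establish the mechanism, blot protein expressed in E. coli beside its asparagine-to-aspartate variant. Binding only to the wild type implicates the residue change, while binding to neither suggests a sugar requirement.

If you only need to demonstrate deglycosylation, your total-protein stain beside the mock digest already does that.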